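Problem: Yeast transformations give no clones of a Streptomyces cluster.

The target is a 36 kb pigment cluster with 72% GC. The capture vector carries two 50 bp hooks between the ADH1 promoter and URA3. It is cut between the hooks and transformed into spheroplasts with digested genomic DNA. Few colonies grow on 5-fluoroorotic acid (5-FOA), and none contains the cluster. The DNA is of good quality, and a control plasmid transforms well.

The hooks probably recombine too poorly. They cannot grow much where they are, because only about 130 bp fits between promoter and gene. Amplify about 1 kb from each cluster boundary and place these arms outside the cassette, keeping their genomic orientation: left arm, ADH1 promoter, unique cut site, URA3, right arm. Linearize at that site and keep using 5-FOA. Reclosed vector expresses URA3 and kills its host, whereas recombination at both arms swaps the cassette for the cluster. Evidence for this layout is limited, so verify both ends and the middle by PCR.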